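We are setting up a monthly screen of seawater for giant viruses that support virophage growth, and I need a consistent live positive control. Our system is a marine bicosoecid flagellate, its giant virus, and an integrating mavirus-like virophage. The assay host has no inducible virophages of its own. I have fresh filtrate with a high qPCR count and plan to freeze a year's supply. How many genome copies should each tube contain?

A quick answer in copies per tube would treat surviving DNA as surviving infectivity. Mavirus-like particles are reported to become noninfectious when frozen, so your control could fail and your screen could miss real helpers. The evidence is slight, and you can check your isolate by comparing the growth of thawed and refrigerated portions with giant virus.

Meanwhile, store the virophage inside cells. Pass fresh filtrate through two successive 0.22 µm filters, verify that no giant virus remains, and expose your assay host to a range of doses. Passage for a week to allow integration. Pick a culture with 0.1–0.3 virophage copies per host genome after washing, and distribute it across several plates at 0.3 cells per well. Freeze the qPCR-positive clones using a protocol that this flagellate survives.

Ahead of each screen, thaw a clone and induce it with your giant virus. Filter the lysate twice, then amplify once in unmodified host with helper, at a virophage multiplicity of 0.01 or less. Refilter, refrigerate, and use within two weeks. Try replicate inductions first, since everything depends on reactivation in your species.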